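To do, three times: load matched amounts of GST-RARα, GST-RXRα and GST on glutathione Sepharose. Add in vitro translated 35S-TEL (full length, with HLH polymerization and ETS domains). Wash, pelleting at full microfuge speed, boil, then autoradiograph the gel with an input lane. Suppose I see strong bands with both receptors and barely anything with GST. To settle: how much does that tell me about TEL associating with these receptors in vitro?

The first concern is that TEL self-associates through its HLH domain, so large aggregates could sediment at full microfuge speed or lodge among the beads without binding either receptor. To explain the result, this would have to supply most of the signal in the receptor lanes. Yet the GST tube receives the same TEL, beads and spins, so sedimentation or entrapment should give a comparable band there. Its nearly empty lane shows that this route contributes little. Polymerization might increase the amount of TEL recovered per binding event, but that recovery would still depend on the receptor.

A second consideration is bridging. TEL and both receptors have DNA-binding domains, and the translation mixture contains nucleic acids and many other proteins. GST alone does not test whether one of these connects the partners. Nothing in the result particularly points to a bridge, but the possibility limits any claim of direct contact. Persistence after nuclease treatment or with ethidium bromide would address nucleic acid, and purified partners would address other proteins.

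Reproduced three times with matched bait loading, the result is good evidence that TEL associates with both RARα and RXRα in vitro, and that recovery depends on the receptor portion of each fusion. Aggregate trapping is not a credible explanation for that contrast. The bands can be reported as a percentage of input, although they do not establish affinity, stoichiometry, direct contact or association in cells.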